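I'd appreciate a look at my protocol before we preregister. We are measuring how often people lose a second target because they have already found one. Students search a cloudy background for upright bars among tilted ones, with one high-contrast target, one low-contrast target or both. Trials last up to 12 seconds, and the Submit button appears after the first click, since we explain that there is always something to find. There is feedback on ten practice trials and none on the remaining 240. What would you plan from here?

First remove the promise, which you make twice: in your explanation and through the hidden button. Both keep students searching until they click something, while leaving a second find optional. Expect better detection of lone faint bars, little change in finding both, and therefore an exaggerated effect. Brief practice feedback is unlikely to undo this.

Show Submit from the start and say, "Look for up to two upright bars. Sometimes there will be none." Mix in a few target-free trials.

Next, build your single-target trials by tilting either target in each dual-target layout, and assign the versions to different blocks. Score each student's subsequent search misses as the product of the two single-target hit rates minus the rate of finding both.

Evidence on how much wording matters is sparse, so run a pilot. Counting timeouts as 12 seconds, single-target misses should last roughly as long as hits. Misses at the limit, or many stray clicks, mean the wording and interface need another look.

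Finally, preregister the exact instructions and commit to reporting baseline and dual-target accuracy separately.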